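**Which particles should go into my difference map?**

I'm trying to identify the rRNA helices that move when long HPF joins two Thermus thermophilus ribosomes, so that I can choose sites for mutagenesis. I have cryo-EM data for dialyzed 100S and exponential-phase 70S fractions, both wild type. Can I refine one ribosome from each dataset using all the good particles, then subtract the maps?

**Best answer:** Your 70S map could include many halves of true dimers, which would weaken the very differences you want. Monomers holding dimeric HPF are thought to join vacant ribosomes once off the gradient. The evidence comes from another species, so re-extract with larger boxes and classify for a partner attached reproducibly, 30S to 30S. Analyze any such particles with your dimers, and rebuild the reference without them. The remaining monomers may still carry HPF, so ribosomes from an hpf knockout make the safest unbound reference for choosing mutations.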